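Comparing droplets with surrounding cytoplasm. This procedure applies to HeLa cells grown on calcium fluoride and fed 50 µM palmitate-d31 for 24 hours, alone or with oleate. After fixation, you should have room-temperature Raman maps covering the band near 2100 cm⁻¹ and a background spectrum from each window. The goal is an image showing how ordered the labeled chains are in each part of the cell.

1. Choose dipalmitoylphosphatidylcholine-d62 (DPPC-d62) and dioleoylphosphatidylcholine (DOPC) as references. This step matters most. Palmitate-only droplets can be as ordered as nearly pure DPPC-d62, and palmitic acid-d31/oleic acid spots miss that shape. Palmitic-rich spots appear to mix poorly, while oleic-rich ones are too fluid.
2. Dry chloroform mixtures on calcium fluoride at DOPC/DPPC-d62 ratios x = 0–8, in half steps. This spans almost all cellular spectra.
3. Measure ten positions per spot at room temperature to confirm uniformity, then overlay droplets from both treatments to confirm coverage.
4. Trim to 2000–2300 cm⁻¹, subtract the slope and normalize. Regress each wavenumber's intensity on x with piecewise cubic Hermite polynomials (knots 0, 2, 4, 6, 8), so that the reference y(x) is continuous.
5. Exclude faint pixels, whose shapes are unreliable. Fit αy(x) + βb + γν + δ by least squares, with background b, wavenumber ν and α, β ≥ 0.
6. Map x as an order index only. Expect palmitate-only droplets near 0 and cytoplasm around 2–4.
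7. Inspect residuals and label peaks below pure DPPC-d62 as out of range, since their disorder is probably overstated.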